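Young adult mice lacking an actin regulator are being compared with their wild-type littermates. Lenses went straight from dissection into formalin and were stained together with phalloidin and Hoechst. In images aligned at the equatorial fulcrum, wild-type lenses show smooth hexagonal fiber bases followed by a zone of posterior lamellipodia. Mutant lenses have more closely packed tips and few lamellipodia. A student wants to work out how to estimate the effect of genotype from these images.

The standard approach subtracts the control value from the experimental value, and its weakness is that culture medium can shift both. That matters when intact mouse lenses spend a day without serum. About 1 ng/mL FGF2 keeps them near normal, while 5–25 ng/mL can itself produce crowded tips and sparse lamellipodia.

These lenses were fixed directly after dissection. No medium acted on them, so ordinary subtraction applies.

1. Write each measurement as y = b(z) + g(z) + e. Here b is the wild-type value at distance z from the fulcrum, g is the genotype effect, which is zero in wild types, and e is animal and measurement variation.
2. Sample the same zones in both genotypes, so that b cancels.
3. Measure tip spacing and lamellipodia frequency blind, and average within each mouse, because its cells are not independent.
4. Estimate g in each zone as the mutant mean minus the wild-type mean, with a confidence interval based on variation among mice.

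The student can go ahead and report that difference as the mutant phenotype.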